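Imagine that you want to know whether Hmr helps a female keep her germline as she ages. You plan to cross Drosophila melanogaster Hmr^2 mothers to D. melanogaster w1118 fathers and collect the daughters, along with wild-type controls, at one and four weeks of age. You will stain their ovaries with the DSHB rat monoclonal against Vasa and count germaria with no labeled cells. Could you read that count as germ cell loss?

Some of you will have paused at the mention of Hmr^2 mothers, so let us recall where the trouble lies. When those females are mated to simulans w.501 males, their daughters have early germ cells that this monoclonal fails to show. It misses them from the germarium through stage 3, and occupied germaria get counted as empty. For those hybrids, you need an antibody validated against both parental species before you declare a germarium vacant.

Now look at the fathers in our example. They are melanogaster, just like the mothers. Both copies of vasa in every daughter are melanogaster copies, and the monoclonal is appropriate for pure melanogaster ovaries, including their stem cells. Carrying an Hmr allele does not make a fly a species hybrid.

So we can treat this as the routine experiment it is. Process the daughters and controls together, focus through the full depth of each germarium, and score with the monoclonal. In a well-stained preparation, count a germarium without Vasa-positive cells as empty, and compare that fraction between genotypes at each age.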